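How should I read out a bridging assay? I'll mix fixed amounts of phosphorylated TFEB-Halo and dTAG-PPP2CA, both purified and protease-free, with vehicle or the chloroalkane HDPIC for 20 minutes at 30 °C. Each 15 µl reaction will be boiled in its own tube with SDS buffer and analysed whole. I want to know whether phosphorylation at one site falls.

Best answer: The natural readout is a phospho-specific band, and such a band can weaken through loss of either the phosphate or the protein. That matters in U2OS cells, where HDPIC depletes TFEB-Halo without detectably dephosphorylating it, although the same enzyme works through a non-covalent bromoTAG-dTAG bridge. There, a phospho-blot would overstate the effect.

Whatever drives that depletion, it needs some way for protein to be destroyed or left out of the sample. Your tubes contain no degradation machinery, and everything you put in goes onto the gel, so each lane gets the same amount of TFEB.

Run an ordinary western with a validated antibody to your site, expose within the linear range, and compare each dose with vehicle. HDPIC may or may not promote the reaction, but you can read a weaker band as less phosphorylation.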